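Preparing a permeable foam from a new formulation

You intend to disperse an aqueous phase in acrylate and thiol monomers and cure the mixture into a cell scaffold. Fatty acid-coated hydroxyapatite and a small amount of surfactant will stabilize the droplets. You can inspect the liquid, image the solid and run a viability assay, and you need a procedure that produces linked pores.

Most people would stir both stabilizers into the monomer and then add water. On preliminary evidence, this gives no stable emulsion, and saving the surfactant until all the water is in leaves the pores closed. Adding it just before the last water portion gives stability and, with moderate particle content, linked pores.

Use this working procedure.

1. Blend neopentyl glycol diacrylate and 1,4-butanedithiol at 90:10 by moles. Prepare two lots, one with 1 wt% benzoyl peroxide and one with 1 wt% trimethylaniline.
2. Into each, disperse 8.5 wt% sieved, myristic acid-coated hydroxyapatite (mean size 53 nm, coverage 17–38 µmol/m²).
3. For each lot, measure 1% w/v aqueous calcium chloride to make 68.5% of the volume, and split it three ways.
4. Shake in two portions separately, using 25-second bursts.
5. Only now add 2.5 wt% polyglycerol polyricinoleate, diluted with an equal mass of thiol. Shake in the third portion.
6. Join the emulsions through a static mixer and cure overnight at 37 °C.

Results are not the same in every lab, so also run small batches with surfactant first and last, at identical dose, dilution and mixing. Look for separation, examine fractured foam for windows by electron microscopy, and test cells. Use unwashed foam if the scaffold cannot be washed in use.

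If every batch separates, revisit the particle coating and the mixer. A reciprocating saw adapted for shaking works at its lowest speed. In limited experience, centrifugal mixing disperses the powder but does not form particle-only emulsions.

If all the stable batches cure closed, try reducing particles or raising surfactant, then repeat the cell test. A 12% particle load gives closed pores, while 5% opens the foam at a cost in attachment and viability.

Otherwise, adopt the least complicated order that passes the stability, window and cell checks.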